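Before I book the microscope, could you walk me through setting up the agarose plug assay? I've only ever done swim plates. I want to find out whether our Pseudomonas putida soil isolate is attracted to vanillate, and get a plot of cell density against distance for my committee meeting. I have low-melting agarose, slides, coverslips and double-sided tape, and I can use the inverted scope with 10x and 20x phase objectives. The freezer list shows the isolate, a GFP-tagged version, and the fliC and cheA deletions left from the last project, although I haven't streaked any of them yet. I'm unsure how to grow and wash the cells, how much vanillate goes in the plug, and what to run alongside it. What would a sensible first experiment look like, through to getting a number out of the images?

I'd start with the unlabelled isolate, comparing 1 mM vanillate against buffer plugs, with 0.2% casamino acids as a positive control. Run cheA on vanillate too, since it swims but cannot follow gradients. It's a better control than fliC, because swimming alone makes cells collect at surfaces. Non-swimmers can also leave an empty strip beside the plug, probably a stagnant liquid layer that only swimmers cross quickly, so using fliC as your baseline could exaggerate attraction.

1. Streak the isolate and cheA, then grow them at 30°C in minimal medium with 5 mM vanillate, since the response may be inducible. If growth is poor, add 10 mM succinate.
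2. Harvest at OD600 0.3 to 0.5, spinning at 2,000 g for five minutes. Wash twice in room-temperature 50 mM potassium phosphate, pH 7, with 20 µM EDTA and 0.05% glycerol. Resuspend gently to OD 0.1 and check that both strains swim.
3. Melt 2% low-melting agarose in that buffer, hold it at 40°C, and add vanillate from a neutralised stock.
4. Lay two double-thickness strips of tape on a slide. Put 5 µl of agarose between them, immediately add a coverslip, and allow five minutes to set.
5. Fill with cells and image coverslip down at 20x, immediately and at 5, 10 and 20 minutes. Focus at mid-depth with short exposures, covering the edge out to 1 mm, plus a field 3 mm away.
6. In Fiji, trace the gel edge itself, since the cells may begin farther out. Subtract background and get cell coordinates with Analyze Particles. Bin by distance from the edge in 25 µm steps, divide by bin area, and plot density relative to the distant field.

For one number, use relative density within 200 µm at ten minutes. Attraction should put this above both the buffer and cheA values. Book two hours for a pilot, then run three slides per condition on three days, using days as your replicates.

If only casamino acids work, try 0.1 and 10 mM vanillate. If the band is too crowded to count, switch to the GFP strain and plot background-subtracted fluorescence.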